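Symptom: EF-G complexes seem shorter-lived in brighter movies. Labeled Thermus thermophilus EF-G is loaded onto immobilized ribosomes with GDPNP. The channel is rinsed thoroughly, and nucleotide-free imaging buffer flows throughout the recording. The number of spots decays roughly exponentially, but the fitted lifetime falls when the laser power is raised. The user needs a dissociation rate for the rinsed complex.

Diagnosis: First consider what is in solution during the recording. With free GDPNP and GTP together, EF-G appears to exchange nucleotide while on the ribosome. GTP offers an exit and fresh analog renews the stall, so lifetimes have to be measured across several ratios. Here the flowing buffer contains neither nucleotide. There is nothing to exchange with, and no ratio series is needed. The dependence on laser power points to ordinary photobleaching.

Remedy: Record fresh samples at three or more powers, keeping temperature, flow, and frame timing fixed. Fit each decay, treating spots that survive the movie as censored. Because kobserved = koff + kbleach, plot the observed rate against power and take the intercept at zero as koff. Stay within the range where this plot is linear. For routine movies, dim or shutter the laser until the bleaching lifetime is about ten times the complex lifetime.

Confirmation: Halving the light exposure again should now barely change the fit. Report koff as the dissociation rate of the GDPNP-loaded complex in nucleotide-free buffer.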